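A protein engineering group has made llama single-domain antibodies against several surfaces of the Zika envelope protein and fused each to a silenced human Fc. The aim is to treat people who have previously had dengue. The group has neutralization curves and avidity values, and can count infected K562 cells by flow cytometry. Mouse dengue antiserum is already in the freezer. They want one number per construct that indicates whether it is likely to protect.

Start with how a cell becomes positive. Serum antibodies coat a particle and attach it to FcγRIIA, giving an infected percentage S. A silenced construct cannot engage that receptor, but can neutralize particles and apparently compete with the coating antibodies, leaving a percentage T. The fraction of infection remaining is therefore R = T/S.

Competition depends on where both parties bind. It follows that R belongs to a construct and a serum together. Neutralization and avidity omit the competitor, so they compare poorly across epitopes. Mouse antiserum supplies different competitors from human serum and can condemn a useful construct.

Hence, measure R separately with several dengue-immune, Zika-naive human sera, each at its peak enhancing dilution. Incubate virus with serum and then construct for 30–45 minutes each, add cells, and count at 48 hours. An R under roughly 0.5 at 1,000 ng/mL suggests protection.

That threshold is tentative and borrowed from dengue. Check it against survival in mice receiving the same human sera, and let those animal outcomes determine rejection.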